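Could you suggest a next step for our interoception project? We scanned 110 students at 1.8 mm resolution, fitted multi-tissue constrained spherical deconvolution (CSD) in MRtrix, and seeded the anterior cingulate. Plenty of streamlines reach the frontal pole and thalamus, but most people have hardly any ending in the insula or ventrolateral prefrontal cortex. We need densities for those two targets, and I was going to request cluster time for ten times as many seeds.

Hold off, because extra seeds would sample the same bias. Your fibers travel sideways through strong anterior–posterior bundles, which tend to carry streamlines away. If those orientations dominate the deep frontal white matter in your images, follow this plan.

1. Mask the crossing on a template, avoiding the poorly aligned gray–white boundary.
2. Register and reorient everyone's distributions, then sample them along a few hundred common directions.
3. Calculate the between-student standard deviation for every voxel and direction.
4. Inside each native-space mask, divide each amplitude by its matching deviation. This is the essential step, since it promotes small lobes that recur consistently.
5. Refit spherical harmonics and repeat anatomically constrained tracking with your existing parameters.

Flooring tiny deviations and restoring each voxel's total amplitude are sensible but untested precautions. The reweighting itself is also untested with multi-tissue CSD, whose sharper lobes may change the benefit. Check that both halves of your sample agree, that gains concentrate in your two targets, and that insular streamlines follow the extreme capsule as macaque tracers do. Publish the original densities too.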